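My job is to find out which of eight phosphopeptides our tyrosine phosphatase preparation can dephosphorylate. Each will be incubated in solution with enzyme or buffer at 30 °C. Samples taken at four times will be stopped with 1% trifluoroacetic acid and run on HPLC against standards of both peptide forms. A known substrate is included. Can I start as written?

Enzyme against buffer makes me hesitate, because that design attributes every consequence of adding a material to its intended activity. It misleads when mere presence can imitate the result. On an antibody-stained array, for instance, phosphatase lodged on a peptide could suppress the signal with the phosphate still attached, and I would count a substrate too many.

Could that happen here? I will be watching a product peak grow at the position of the dephosphorylated standard. There is no antibody to obstruct, and binding alone cannot create that product. Buffer is therefore a suitable reference, and masking controls would add nothing. I will start as written, quantify both forms, and report which peptides yield product over time.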